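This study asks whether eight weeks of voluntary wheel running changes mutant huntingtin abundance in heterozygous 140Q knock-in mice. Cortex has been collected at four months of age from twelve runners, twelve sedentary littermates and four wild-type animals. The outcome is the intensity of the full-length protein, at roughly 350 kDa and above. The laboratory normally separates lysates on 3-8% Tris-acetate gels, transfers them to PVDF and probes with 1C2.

Detection would need rethinking for an endogenous exon 1-sized fragment, which 1C2 can miss and PVDF can lose. That target would call for mEM48, nitrocellulose and a repeat-matched exon 1 control, verified locally because findings differ between laboratories. Our outcome is full-length huntingtin, so the concern does not apply and we will use the standard protocol.

The analyst will confirm that the mutant band is absent from wild type and within the linear range. Intensities will be normalized to total protein, and groups compared by Welch's t-test with a 95% confidence interval.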